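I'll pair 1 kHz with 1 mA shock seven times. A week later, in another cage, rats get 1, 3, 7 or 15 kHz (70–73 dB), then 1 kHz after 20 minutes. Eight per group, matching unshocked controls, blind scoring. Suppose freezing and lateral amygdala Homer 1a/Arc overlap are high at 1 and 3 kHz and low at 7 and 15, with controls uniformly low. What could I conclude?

The shocked tone is always 1 kHz, so similarity to the threat is tied to absolute pitch. Could low tones simply activate the same amygdala cells anyway? If so, unshocked controls should also show greater overlap at 1 and 3 kHz. They are uniformly low, so the pattern depends on conditioning, and the frequency choice does not undermine it.

Homer 1a marks the first tone and Arc the second. I could conclude that fear generalizes to 3 kHz, which recruits much of the ensemble responding to 1 kHz, whereas 7 and 15 kHz are discriminated and largely fail to recruit it. Overlap thus tracks generalization, with the boundary between 3 and 7 kHz under these conditions.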